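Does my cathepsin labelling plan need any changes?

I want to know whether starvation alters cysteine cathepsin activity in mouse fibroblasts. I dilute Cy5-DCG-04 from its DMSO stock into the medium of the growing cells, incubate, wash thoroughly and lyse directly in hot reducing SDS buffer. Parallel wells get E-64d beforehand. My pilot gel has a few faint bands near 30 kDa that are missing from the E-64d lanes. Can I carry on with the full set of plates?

Yes, carry on diluting the probe straight from stock.

The preparation of this probe becomes a concern when you look for scarce proteases in a detergent extract. Standard Cy5-DCG-04 is an ethyl ester, which an extract may not hydrolyse efficiently, and most of the bands it labels there can be nonspecific. For that job, you would first convert it to the free acid with one hour in 10 mM NaOH and 10% DMSO.

Your probe, however, goes onto living cells, and the hot SDS ends the reaction as they lyse. The ester helps such compounds enter cells, where esterases remove it. Hydrolysing it beforehand would give you a more charged molecule that is likely to enter less readily, so the ester is the right form here.

Keep the probe concentration and labelling time the same for fed and starved cells, and include E-64d wells for both. Load equal amounts of protein, scan for Cy5 and quantify only the bands that the inhibitor suppresses. Your pilot bands already meet that test.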